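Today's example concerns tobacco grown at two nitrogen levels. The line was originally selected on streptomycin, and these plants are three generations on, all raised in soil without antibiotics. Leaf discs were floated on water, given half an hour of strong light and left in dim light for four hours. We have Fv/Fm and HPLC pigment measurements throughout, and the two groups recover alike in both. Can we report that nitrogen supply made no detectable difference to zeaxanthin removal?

Yes, we can. You would hesitate if the leaves contained streptomycin, because it can slow zeaxanthin epoxidation even after mild stress that leaves Fv/Fm matching the controls. That effect seems indirect, perhaps a response to blocked photosystem II repair. Here, though, the drug was last used three generations ago, and our discs received only water. So proceed as usual. From zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V), calculate the de-epoxidation state, 100 × (Z + 0.5A)/(V + A + Z), and report the difference between the groups' declines with its confidence interval.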